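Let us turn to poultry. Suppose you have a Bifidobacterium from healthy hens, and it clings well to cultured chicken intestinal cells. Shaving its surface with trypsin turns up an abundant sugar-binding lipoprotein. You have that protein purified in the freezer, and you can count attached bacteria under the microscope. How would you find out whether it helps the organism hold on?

Most people would pour in the entire protein and expect fewer bacteria to stick, but it may rebind the bacterial surface and behave like double-sided tape. Attachment can then climb tenfold, even though you picked a real adhesin. You need tape with one sticky side. Express just the ligand-binding domain, and show by cytometry that it labels chicken cells while leaving bifidobacteria at background. Then test it beside the entire protein, comparing each with an unrelated protein. If the domain lowers attachment while the entire molecule raises it, you have evidence for both an adhesive role and bridging.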